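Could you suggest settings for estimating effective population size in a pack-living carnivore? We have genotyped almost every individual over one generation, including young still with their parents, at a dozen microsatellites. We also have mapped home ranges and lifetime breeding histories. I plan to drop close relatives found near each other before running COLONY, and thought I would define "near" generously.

Undispersed young cluster within one territory, while relatives farther apart may be established breeders. Thin close kin only within one home range. Going wider can unexpectedly lower estimated Ne, by a third or more in wolves. Evidence is limited, so try shorter and longer distances too. Favour the one closest to Ne = (kN − 1)/(k − 1 + V/k), with N territorial adults, and k and V the mean and variance of territory-winning offspring per completed life. For European wolves, expect roughly the pack count; other species need their own calibration.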